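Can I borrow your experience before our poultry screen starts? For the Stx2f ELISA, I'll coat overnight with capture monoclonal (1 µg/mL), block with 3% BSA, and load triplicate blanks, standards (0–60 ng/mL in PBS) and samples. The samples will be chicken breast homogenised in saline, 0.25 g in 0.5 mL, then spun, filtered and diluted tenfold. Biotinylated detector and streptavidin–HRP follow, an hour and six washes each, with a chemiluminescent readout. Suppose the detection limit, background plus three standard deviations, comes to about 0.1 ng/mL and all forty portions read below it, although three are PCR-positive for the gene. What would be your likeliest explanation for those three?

Let's first convert the detection limit back into meat. Putting 0.25 g into 0.5 mL gives roughly 2 to 3 mL of extract per gram, and we then dilute tenfold. So 0.1 ng/mL in the well corresponds to roughly 2 to 3 ng per gram of chicken, assuming full recovery.

Now we ask what the PCR has seen. It can detect a small number of gene copies, especially after enrichment, whether they sit in live cells, dead cells or free phage. Toxin requires expression, which for Stx2 types is largely tied to prophage induction, and E. coli on chilled meat is barely growing. Even at a generous, rough allowance of a few femtograms per cell, we would need around a million cells per gram to reach our limit. Incidental contamination is usually orders of magnitude below that.

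Could the extract be hiding toxin, given that our standards are in PBS? Muscle proteins can interfere with binding or change the background, but we have spun and filtered the sample, diluted the tissue about thirtyfold overall, and washed it away before adding the detector. That wash also removes free biotin before streptavidin arrives. Raised background would push samples above the cutoff, which we don't see. Some suppression or loss on the filter is plausible, but a twofold loss would only move our limit to about 5 ng/g. It would matter only if all three portions happened to lie just above the nominal limit. Spiking negative chicken before homogenising would give us the actual recovery.

The likeliest explanation is that those three carry the gene, probably in small numbers of bacteria, with little or no toxin made in the meat. We would report them as stx2f-positive with toxin not detected, at a nominal limit of about 3 ng/g, without calling them safe. To see whether they hold viable producers, we would enrich, isolate and repeat the ELISA on mitomycin C-induced cultures.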